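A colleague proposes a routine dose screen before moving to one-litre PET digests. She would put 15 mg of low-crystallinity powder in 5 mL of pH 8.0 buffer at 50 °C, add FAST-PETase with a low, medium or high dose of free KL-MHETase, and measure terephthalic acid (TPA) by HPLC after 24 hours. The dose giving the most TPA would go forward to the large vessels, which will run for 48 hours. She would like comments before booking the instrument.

The screen stops at 24 hours, but the vessels will run for 48, and this enzyme pair changes rank between those times. After one day, conversion drops as free KL-MHETase increases, perhaps because it competes for the plastic surface or partly covers FAST-PETase's substrate cleft. An intermediate dose moves ahead of FAST-PETase alone only after 36 to 48 hours.

Her plan would hide this in two further ways. Every tube contains KL-MHETase, so nothing shows whether adding it helps at all. Also, TPA rises when dissolved MHET is hydrolysed, even if no extra plastic has been digested.

Her working choice for the large vessels should be about one KL-MHETase per three FAST-PETase molecules. Since laboratories have not all seen the same behaviour, she should use the instrument booking to check it as follows.

1. Keep the powder and FAST-PETase amounts the same in all tubes.
2. Replace the three doses with FAST-PETase alone and KL-MHETase-to-FAST-PetASE molar ratios of 1:3 and 1:1, preparing three tubes of each.
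3. Take and quench a small sample from each tube at 24 hours, and again at 48.
4. Measure MHET and the diester BHET as well as TPA, and express each as moles in the whole reaction.
5. Multiply their sum by 192.2 g/mol and divide by the starting PET mass, here 0.015 g, to obtain conversion.
6. List purity, meaning TPA over that sum, separately, and judge each mixture by its conversion against the control from the same hour.

Should the mixtures keep pace from the start, she can add KL-MHETase in the ordinary way anywhere in that range. Should they lag at both times, the first things to try are a smaller dose or adding it once depolymerization is finished. Should they lag and then pull ahead, she should take the best 48-hour ratio to the one-litre vessels and let them run through the slow first day.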